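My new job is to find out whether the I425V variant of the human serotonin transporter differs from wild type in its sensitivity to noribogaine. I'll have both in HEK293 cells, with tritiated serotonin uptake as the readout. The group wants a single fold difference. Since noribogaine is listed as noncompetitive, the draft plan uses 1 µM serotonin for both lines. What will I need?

Noribogaine's uptake IC50 can move even though KM looks unchanged. At wild type, it drops about threefold from 0.1 to 10 µM serotonin when the high concentration is also in the preincubation. I don't know whether the variant does likewise, and 1 µM could saturate the two transporters to different degrees, so one ratio could mislead.

I'll measure each line's KM, then run inhibition curves at a twentieth of it and five times it. Each gets a version with serotonin preincubation and one without, always with 10 minutes of noribogaine beforehand and its own vehicle control. That gives me four variant-to-wild-type ratios.

Why would serotonin help an inhibitor? Most likely it drives more transporters into the inward-facing state, which noribogaine prefers while also binding the outward-facing one, and the resulting KM drop disappears in noise. Preincubation might instead act by changing intracellular serotonin or ions.

I'll give the group one fold difference only if all four ratios agree within tight intervals. Otherwise, I'll report sensitivity condition by condition.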